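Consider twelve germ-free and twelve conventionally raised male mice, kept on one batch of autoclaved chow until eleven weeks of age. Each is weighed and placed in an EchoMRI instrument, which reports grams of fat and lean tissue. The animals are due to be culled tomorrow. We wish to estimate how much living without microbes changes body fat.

The instrument measures everything inside the animal, so approximately:

reading = true fat + k × caecal mass + noise,

where k is the fraction of the caecum scored as fat. Caecal mass is about 3 g in germ-free mice and 0.5 g otherwise, so this term does not cancel between groups. Against 2–4 g of fat, it can conceal real leanness.

Correcting body weight changes nothing in this equation. Subtracting a constant fails because k varies between mice. Rescanning without the caecum adds another error, which can raise conventional readings.

We therefore need a primary outcome with no caecal term, namely dissected fat. One person weighs the mouse and removes and weighs its full caecum. Another, blind to group and caecal size, weighs interscapular brown, inguinal and visceral depots cut to fixed boundaries. For each, fit:

depot grams = intercept + group effect + slope × (body mass − full caecal mass).

The group effect indexes the adiposity difference. Our error model rests on limited evidence, so check whether germ-free mice scan higher at equal summed depot mass.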